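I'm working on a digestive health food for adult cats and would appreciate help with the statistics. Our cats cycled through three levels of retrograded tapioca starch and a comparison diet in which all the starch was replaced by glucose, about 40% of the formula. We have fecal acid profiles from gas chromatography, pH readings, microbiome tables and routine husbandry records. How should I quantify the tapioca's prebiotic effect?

A litter box sample is shaped both by microbial fermentation and by how quickly material and water pass through the bowel. Heavy sugar feeding can upset the latter. In dogs, food with around 45% glucose (dextrose) can bring on diarrhea, probably osmotic, with raised pH, depleted short-chain fatty acids and changed microbiota. If your cats reacted similarly, tapioca would appear prebiotic merely because it didn't make them ill.

The canine evidence is mixed between labs, no safe sugar level is established, and I am extrapolating to cats, so test the idea against your records.

That check matters most. For each diet, list stool consistency, fecal dry matter, food eaten and weight change. On a five-point scale running from liquid (1) to hard (5), aim for 3.5–4. Sample weights can mislead because liquid disappears into litter. If the glucose period looks normal, the worry fades.

Next, determine resistant starch in each finished diet. Allow for free glucose, which some assays count as starch, and treat values from ground food as imperfect guides to what enters the colon.

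Then express acids per gram of solids by dividing wet concentration by dry matter fraction. This adjusts for wateriness without making a diarrheic cat a valid control.

Estimate all pairwise differences within cats. When the tapioca levels look alike and each departs similarly from glucose, question the glucose diet. Weigh diversity against symptoms too, because loose stools can score higher.

If diarrhea occurred, present it as the likely cause of those departures and estimate the effect from tolerated diets alone. You need at least two. Without stool notes, acknowledge that diarrhea remains a likely explanation. In dogs, a fourfold spread of low resistant starch levels may scarcely affect total acids or bacteria, so a small effect would neither surprise me nor rule out benefits at higher levels.

For future work, pilot a control based on pregelatinized tapioca.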